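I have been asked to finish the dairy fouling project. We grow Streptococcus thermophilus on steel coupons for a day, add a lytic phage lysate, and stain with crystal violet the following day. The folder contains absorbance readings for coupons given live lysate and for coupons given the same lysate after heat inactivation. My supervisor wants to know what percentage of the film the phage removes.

Before I calculate a percentage, I need to know how much film would have been there without treatment, and neither group tells me that. Heated lysate cannot infect, but it can still increase biofilm. If it raised staining by a quarter, a useless phage would appear to remove a fifth of the film.

I will therefore repeat the run with three sets of coupons, given equal volumes of live lysate (P), identically diluted heated lysate (H), or plain medium (U). I will read the liquid's OD600, stain, and subtract the reading for sterile coupons. Within each independent run, removal is 100 × (U − P) / U. The heated lysate gets its own line in the report, with its effect calculated as 100 × (H − U) / U.

Findings on heated stock differ between labs, and I cannot assume that it does anything on steel. H/U will tell me. Only if that ratio stays near one will I trust the old readings. My figure will describe the whole lysate unless I also test purified phage.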